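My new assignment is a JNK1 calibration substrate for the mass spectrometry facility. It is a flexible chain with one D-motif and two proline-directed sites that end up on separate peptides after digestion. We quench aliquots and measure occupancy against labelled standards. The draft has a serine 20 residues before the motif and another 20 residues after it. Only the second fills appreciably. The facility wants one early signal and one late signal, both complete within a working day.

Equal distances do not make these sites equivalent. JNK1 strongly disfavours upstream sites, probably because the chain has to turn back into the active site. A longer incubation may never finish that one.

I should move it downstream, keeping both sites within roughly 13 to 43 residues of the motif. It is tempting to get the delay by placing it at the far end, but spacing does little there. I will get it from chemistry instead, using serine for early and the slower threonine for late. Their flanks must be similarly efficient, or context could undo my choice. I also need to preserve a cleavage site between them.

Reading aliquots by mass spectrometry leaves the kinetics unchanged. I will fit p(t) = 1 − exp(−kt) to each peptide's occupancy, take k_fast/k_slow as the separation, and see whether 3/k_slow, the time to 95%, fits into a day.

Other laboratories have not consistently found this pattern. Before releasing the standard, I will run a version with the acceptors exchanged and check that the signals trade places.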